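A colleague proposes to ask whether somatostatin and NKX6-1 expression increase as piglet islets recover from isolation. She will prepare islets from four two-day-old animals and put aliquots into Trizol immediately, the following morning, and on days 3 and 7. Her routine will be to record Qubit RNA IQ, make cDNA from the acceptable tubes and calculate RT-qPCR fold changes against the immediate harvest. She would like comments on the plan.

The main change needed is in how tubes are accepted. RNA from neonatal pig islets can earn an acceptable IQ while electrophoresis shows it to be badly degraded. Her first two collections are the ones at risk, with expected RNA integrity numbers (RIN) of roughly 2 to 3 and considerable spread in the second. Evidence on amplification is limited, but it points to delayed or unquantifiable signals from such tubes. Because every fold change depends on the immediate harvest, poor starting RNA could look like recovery of expression.

She should measure RIN on all tubes before making cDNA. A plot of raw reference-gene Ct against RIN, at matched RNA input, will show where Ct starts rising and hence where to exclude samples. The time points she compares must have both adequate and similar integrity. Any early tube that passes will still include acinar RNA, which she should allow for in interpreting it.

I recommend proceeding with electrophoresis as the acceptance test, and comparing day 7 with day 3 if the earlier collections fail.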